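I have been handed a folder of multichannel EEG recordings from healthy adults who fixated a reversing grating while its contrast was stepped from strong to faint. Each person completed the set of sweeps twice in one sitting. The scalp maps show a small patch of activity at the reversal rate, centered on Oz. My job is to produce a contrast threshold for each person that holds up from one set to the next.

These thresholds will depend on how far weak responses stand above noise, so the reference needs thought. My habit is the whole-head average, but that leaves shared posterior background activity in place and can bring in distant muscle artifacts. With such a compact response, nearby electrodes should cancel proportionally more noise than signal.

After repairing bad channels, I will subtract the mean of Oz, O1, O2, POz and Iz from every channel. At Oz, this approximates a Laplacian. Smaller amplitudes will not worry me.

For each step, I will average the trial waveforms, take the Fourier amplitude at the reversal rate, and calculate z = (amplitude − noise mean) / noise SD from surrounding bins, skipping the adjacent pair. I will keep the single electrode with the best mean z over the stronger half of the sweep. Going toward faint contrasts, threshold is the last nonsignificant step with at least three of its four predecessors above 2.33.

The gain is not guaranteed, so I will also run the whole-head version and compare z-scores, failed estimates and agreement between sets.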